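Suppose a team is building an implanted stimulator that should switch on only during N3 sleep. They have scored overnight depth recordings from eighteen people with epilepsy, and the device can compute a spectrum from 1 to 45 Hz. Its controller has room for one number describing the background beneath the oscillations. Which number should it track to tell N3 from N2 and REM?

Start with the frequency at which the spectrum bends. Fit log10 P(f) = b − log10(k + f^χ), allowing for oscillatory peaks, and calculate the knee frequency, k^(1/χ). Expect it to be much lower in N3 than in N2 or REM, and highest in wakefulness.

Many of you would have picked χ, because broadband lines are steepest in N3. Others remember that lines over 30–45 Hz are often steepest in REM. Yet χ follows neither ordering. Once you fit the bend, the intracranial exponent is nearly the same in all three sleep stages. The broadband line steepens because a lower knee puts more of the range on the downhill section. A controller watching χ might notice waking, but it would struggle to find N3.

So confirm that the spectra bend, flag knees outside 1–45 Hz, and set your threshold on knee frequency. The evidence for this pattern is exploratory, and a difference between stages does not guarantee accurate detection. Test the threshold on nights you did not use to choose it.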